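It is tempting to read a well-preserved viral core as an active one. In test-tube reactions with a mouse retrovirus, however, the nucleotides GTP and UTP hold cores together without restoring full copying of RNA into DNA. ATP and CTP do restore it, and the reason for the difference is unknown.

Microscopists can be similarly misled by Hydra, a small pond animal. Gadolinium increases the cup-shaped structures with which its cells swallow fluid, but dye-filled vesicles show no detectable rise. The cups may abort, or the vesicles may be too weakly acidic to light up the dye.

These cases need share no mechanism. Each measures a prerequisite and overpredicts the product, which we ask facility users to bear in mind with requests like this one.

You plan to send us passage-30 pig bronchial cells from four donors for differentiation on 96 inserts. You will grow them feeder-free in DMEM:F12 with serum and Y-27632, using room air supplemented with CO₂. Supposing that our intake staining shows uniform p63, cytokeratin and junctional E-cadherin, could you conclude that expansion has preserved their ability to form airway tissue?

Our panel also measures prerequisites, and cannot see a failure that emerges afterwards. Neat junctions are comparable to intact cores, and basal cells to cups that have yet to deliver anything. A positive report would establish identity, but treating it as proof of potential could cost you the whole order.

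With the history you describe, expect almost all the inserts to detach within about two weeks at air-liquid interface. Long expansion at ambient oxygen has this unexplained effect while leaving those markers unchanged, and we cannot undo it by lowering oxygen after the cells arrive.

Please book space at 2% O₂ and 5% CO₂ before isolation, and keep the cells there, with 10 µM Y-27632, throughout expansion. Request differentiation at ambient oxygen with the inhibitor maintained. Before ordering all 96 inserts, send a pilot from each donor at the intended passage, so that we can track resistance for at least three weeks and stain for cilia and mucins.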